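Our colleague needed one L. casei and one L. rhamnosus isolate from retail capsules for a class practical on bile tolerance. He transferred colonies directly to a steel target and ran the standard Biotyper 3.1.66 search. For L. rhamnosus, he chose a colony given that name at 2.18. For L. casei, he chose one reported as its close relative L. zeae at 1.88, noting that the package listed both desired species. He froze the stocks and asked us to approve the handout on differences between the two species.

Review: Hold the handout, because both tubes probably contain L. rhamnosus, perhaps even the same strain. That species is the leading explanation when a directly transferred supplement colony gets L. zeae at 1.7–2.0 from this library. Being well represented among the references does not protect it from being misnamed. The class could end up explaining ordinary variation as a species difference.

Start by testing the supposed L. casei stock with L. rhamnosus primers that exclude L. casei and L. zeae. A known L. rhamnosus must amplify, while L. casei, L. zeae and L. paracasei controls must stay blank. Verify a positive by another assay before relabeling, as this tendency has not been established across laboratories. If the DNA is amplifiable but the test is negative, proceed to L. casei and L. paracasei assays.

Should a replacement be needed, inspect the ranked matches of other colonies. L. casei at around 2.2 is a tentative candidate, even when nearly tied with L. zeae. Confirm it by specific PCR and housekeeping gene sequencing, since 16S separates that pair poorly.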